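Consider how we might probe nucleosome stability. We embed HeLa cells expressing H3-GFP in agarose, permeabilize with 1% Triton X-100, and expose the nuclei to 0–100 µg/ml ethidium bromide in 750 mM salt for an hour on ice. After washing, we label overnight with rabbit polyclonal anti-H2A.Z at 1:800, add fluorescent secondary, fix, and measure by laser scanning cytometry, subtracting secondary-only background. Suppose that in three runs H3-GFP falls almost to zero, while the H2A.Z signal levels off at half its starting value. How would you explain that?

Ethidium unwinds DNA and, at this salt concentration, destabilizes nucleosomes so that released histones wash away. The loss of H3-GFP shows that the treatment worked throughout the nuclei. If reading the plateau as retained H2A.Z turned out to be wrong, the likely culprit would be the primary antibody step, which neither GFP nor the secondary-only control tests.

The polyclonal might stick weakly to the stripped nuclei or recognize an insoluble protein. To explain your result, though, that binding would have to equal half the original signal, survive washing at a 1:800 dilution, and stay level as the ethidium dose rises. A small floor is plausible, but one that large would need a seriously cross-reactive antibody. It is possible, but I wouldn't make it the first explanation.

The antibody signal also need not be proportional to the protein. Removing chromatin can expose epitopes, and a limiting antibody can compress differences, so a smaller remnant could give half the signal. Overnight labelling helps with penetration but doesn't guarantee linearity. This could noticeably change the estimated size of the pool, although it still requires H2A.Z to remain.

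My reading is that you have two populations of H2A.Z, one released along with bulk chromatin and another that resists salt and intercalator. The resistant one could sit in unusually stable nucleosomes, too few to register in bulk H3-GFP because H2A.Z is a minor variant, or be held by other nuclear proteins. These data don't distinguish those possibilities. I'd report a resistant pool giving about half the immunofluorescence, rather than exactly half the molecules. To confirm it, check that the plateau falls after H2A.Z knockdown, or blot the washed nuclei for H2A.Z with and without ethidium treatment.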